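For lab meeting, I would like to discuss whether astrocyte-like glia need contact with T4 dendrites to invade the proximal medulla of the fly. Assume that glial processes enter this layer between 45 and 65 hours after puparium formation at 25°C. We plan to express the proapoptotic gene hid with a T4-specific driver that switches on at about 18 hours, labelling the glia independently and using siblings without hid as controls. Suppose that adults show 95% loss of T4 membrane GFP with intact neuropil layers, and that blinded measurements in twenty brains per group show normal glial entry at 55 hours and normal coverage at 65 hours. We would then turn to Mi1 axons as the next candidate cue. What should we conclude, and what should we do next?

The tempting reading is that glia invade without T4, so I need to know what the glia actually met in each group. The siblings had living dendrites. The hid animals had whatever remained between 45 and 65 hours, and the only measurement of that comes from adults, roughly two days later.

Could the glial assay have missed a defect? Twenty blinded brains per group, an independent label and two time points make a large failure of invasion hard to overlook. Could general damage have opened an abnormal route? Intact layers argue against that. The surviving 5% of membrane bothers me a little, because T4 arbors overlap across columns, but its importance depends on how much was there during invasion.

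That brings me to timing. The driver starts at 18 hours, but Hid must accumulate, overcome apoptosis inhibitors and kill the cell, and then the dendrites must be cleared. Twenty-seven hours might be enough, yet nothing here shows that it was. Neurons dying at 70 hours would give exactly the same adult picture after supplying every contact the glia needed.

Even prompt killing brings something besides absence, namely debris in the very layer I am scoring. I know that fly astrocyte-like glia can be phagocytic during metamorphosis. Fragments could still carry a contact cue, or attract processes in their own right. Neither is established here, but either could produce normal entry, so counting dead somata would not settle it.

I would therefore repeat the same cross and image the proximal medulla at about 42 and 55 hours, scoring T4 membrane, both intact and fragmented, alongside the glial processes. If the layer is essentially clear before entry and glia invade regions with no remnants, contact is very probably dispensable and Mi1 becomes a reasonable next candidate. If material persists, we need earlier removal before the question has been tested.

For lab meeting, I am confident only that glia invade normally in animals that eventually lose T4. Mi1 should wait for those pupal images.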